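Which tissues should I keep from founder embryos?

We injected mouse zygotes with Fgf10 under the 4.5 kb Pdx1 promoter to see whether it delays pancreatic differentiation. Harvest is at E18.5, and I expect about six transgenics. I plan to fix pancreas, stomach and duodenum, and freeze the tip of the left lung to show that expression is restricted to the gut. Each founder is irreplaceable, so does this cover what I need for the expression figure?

Keep every lung lobe from every founder, labeled separately, and treat lung as an expected expression site. Expect severe lung malformation in roughly half your founders. It can be confined to one lobe, so your left tip could test negative beside an affected right lung.

Lung expresses PDX1 weakly around E12.5 and normally loses detectable staining by E14.5. FGF10 apparently preserves and expands the cells that would have switched the promoter off. Because it is secreted, a few producers can reshape a large region.

1. List other foregut derivatives that respond to FGF10, using receptor expression and knockout phenotypes. Keep those too, since they are not established negatives.
2. Stain these organs and lung for PDX1 in wild-type embryos at bud stages, with exposures that reveal weak signal. A blank at E18.5 cannot qualify an organ as a control.
3. Stick to your prenatal harvest, because affected pups can die at birth. Collect the gut organs as planned, and inspect the lungs for enlarged lobes and widely spaced terminal branches.
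4. Take material for sections and RNA from each of the five lobes.
5. Establish local production by transgene-specific RT-PCR and in situ hybridization. Cut several levels, as strong expression may occupy only small clusters.
6. Use nontransgenic littermates as negatives. A normal-looking transgenic lobe may have been exposed earlier.
7. Count affected independent founders, since recurrence implicates the construct over the integration site. The chance of at least one is 1 − (1 − p)^n for frequency p and n founders, or about 98% for six at one half.
8. Co-stain for FGF10 and PDX1. Persistent PDX1 supports maintenance of an early population.

That mechanism is inferred from staining, and repressor elements missing from the fragment could contribute. The frequency rests on limited evidence and describes visible malformation, so score transcript detection separately.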